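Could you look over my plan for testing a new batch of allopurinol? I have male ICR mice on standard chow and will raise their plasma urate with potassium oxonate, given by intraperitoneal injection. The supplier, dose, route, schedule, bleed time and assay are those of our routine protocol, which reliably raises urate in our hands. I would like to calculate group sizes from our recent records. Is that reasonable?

Use the rise and variance in those records to size your groups, and proceed. Trouble arises when injection results are scaled to gavage. In chow-fed ICR mice, 1.5 g/kg orally twice daily for up to three days can leave four-hour urate unchanged, and added inosine yields only about 120 µM. Oral outcomes vary among laboratories, however, and 250 mg/kg daily for a week can raise urate, with kidney injury, in Kunming mice. You are injecting under your own established conditions, so your usual saline and oxonate controls are check enough.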